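Dear student,

A cellulose solution can pour freely while carrying countless specks of crosslinked polymer. Chemists trying to attach that polymer to the cellulose add water, collect the solid and measure its infrared signal. The specks are trapped in the solid, survive washing and get counted as attached.

Enzymologists have similar trouble with Sirt4, whose work on peptides is often counted by the nicotinamide released from its cofactor. One peptide also provokes release without being converted, and a peptide-free blank misses this. In both cases, a total with several contributors is credited to just one. Now to your project.

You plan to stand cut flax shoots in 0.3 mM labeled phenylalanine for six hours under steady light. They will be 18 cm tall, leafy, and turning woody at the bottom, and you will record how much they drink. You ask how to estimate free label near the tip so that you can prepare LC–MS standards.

What the shoots drink is another total with several shares. Subtract a guess at consumption, and everything you overlooked is assigned to the free pool. Label fixed in lignin would be miscounted like those specks. An unfed shoot, like the peptide-free blank, would miss any consumption that the feed provokes. Your standards could all lie above your samples.

In cut Arabidopsis stems, free label above the lowest 2 cm is some 20–30 times lower than within them, although native pools are even. The lignifying base probably captures it, and feeding appears to speed its use. For flax this is only a suspicion, so test it.

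Rinse a few fed shoots, cut consecutive 2 cm pieces, and measure labeled and unlabeled phenylalanine in each, keeping leaves separate. Treat uptake as a ceiling. Start with broad standards, perhaps 0.2–100 nmol/g fresh weight, and narrow them around what the tip extract actually contains.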